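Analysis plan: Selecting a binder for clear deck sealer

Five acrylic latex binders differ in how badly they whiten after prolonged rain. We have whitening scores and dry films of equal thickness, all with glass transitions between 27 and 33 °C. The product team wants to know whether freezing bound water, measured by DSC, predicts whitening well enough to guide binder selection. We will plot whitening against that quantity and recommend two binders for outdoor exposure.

The natural first attempt is to seal dry film with a drop of water, cycle the temperature and measure. That can leave our predictor at a false zero and miss up to half the total bound water, probably through incomplete penetration. We could then wrongly dismiss a relationship with whitening.

We will therefore immerse preweighed pieces in excess deionized water for a week before loading any pans. Companion pieces will be weighed daily. If any binder keeps gaining, the comparison will be described as applying at seven days.

Sealed samples will be heated, cooled and reheated at 5 °C/min between −60 and 60 °C. On the following cooling, we will integrate the signal from about −40 to −50 °C. Our predictor is that heat divided by both a stated crystallization enthalpy and the dry polymer mass.

No zero will enter the plot until a longer soak confirms it. The one-week duration rests on a narrow range of acrylics, so we will also check that bound water roughly tracks weighed uptake before recommending binders.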